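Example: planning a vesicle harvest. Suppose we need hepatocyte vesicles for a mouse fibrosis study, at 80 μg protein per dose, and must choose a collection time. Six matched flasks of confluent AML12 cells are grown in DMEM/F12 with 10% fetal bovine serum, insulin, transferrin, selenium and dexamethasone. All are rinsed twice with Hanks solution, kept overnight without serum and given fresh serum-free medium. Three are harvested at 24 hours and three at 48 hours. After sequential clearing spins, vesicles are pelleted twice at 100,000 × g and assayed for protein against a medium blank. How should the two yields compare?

I start from the fact that the medium accumulates vesicles throughout collection. The flasks are confluent and without serum, so cell number should change little. Steady release with no losses would give twice as much at 48 hours, while reuptake and adsorption to plastic would pull that figure down somewhat.

My main hesitation is that serum withdrawal could change the release rate. Counting the overnight step, the later flasks will have spent more than two and a half days without serum. For the longer collection to bring no gain, though, release on the second day would have to fall so far that it merely replaced losses. Confluent AML12 cells generally tolerate a few days in serum-free DMEM/F12, which still supplies glucose and amino acids, particularly if their usual supplements are retained. A moderate shift in rate seems plausible to me, but a near shutdown does not.

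I also consider whether the protein could come from something else. Dying cells would inflate the later pellet, and the medium blank would not correct for that. However, the clearing spins remove cells and larger debris, and the second ultracentrifugation reduces soluble protein, so it would probably take appreciable cell death to dominate the result. The rinses and overnight incubation should already have removed most serum carryover, and any remainder is shared by both groups. I would look at the monolayers and record viability at harvest.

I expect the 48-hour flasks to yield more vesicle protein, roughly one and a half to two times the 24-hour amount. Provided the cells remain attached and viable, I would choose 48 hours and keep that time fixed for all batches. I would then use the measured yield per flask to scale up, since each 80 μg dose may well require pooling several flasks.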